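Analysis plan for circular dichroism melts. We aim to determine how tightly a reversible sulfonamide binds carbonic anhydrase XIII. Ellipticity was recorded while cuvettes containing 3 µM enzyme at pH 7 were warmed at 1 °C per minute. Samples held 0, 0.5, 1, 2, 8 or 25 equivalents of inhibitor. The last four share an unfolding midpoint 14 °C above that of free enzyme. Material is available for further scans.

Estimation. Only the inhibitor-free midpoint, T₀, and the lowest saturating dose will constrain the model. Additional scans across 0.5–2 equivalents and an active-site titration will establish that dose. The remaining midpoints will appear in figures only. They lack the rise that equilibrium requires, conceivably through slow dissociation, and would inflate Kd whichever signal reports unfolding.

Calculation. With T as the chosen midpoint in kelvin, and Lt and Pt as total inhibitor and enzyme molarities, we will evaluate:

ΔGu = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

Kd(T) = Lt/(Ku − 1) − Pt/(2Ku), where Ku = exp(−ΔGu/RT)

Multiplying by exp[(ΔHb/R)(1/Tr − 1/T)] gives Kd at reporting temperature Tr. Unfolding parameters ΔHu and ΔCp and binding enthalpy ΔHb will be fixed beforehand.

Validation. Because the procedure is unproven for this system, we will collect a weaker-binding series at pH 5 and analyze it with unfolding parameters for that buffer. Dividing each result by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)) corrects for ionization of the sulfonamide (pKs) and zinc-bound water (pKz). If these intrinsic constants differ by more than about twofold, the affinity will be labeled unconfirmed.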